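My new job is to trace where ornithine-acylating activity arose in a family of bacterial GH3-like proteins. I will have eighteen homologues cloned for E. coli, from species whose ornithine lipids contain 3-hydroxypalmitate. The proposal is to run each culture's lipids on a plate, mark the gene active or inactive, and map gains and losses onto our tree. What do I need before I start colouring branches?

A blank lipid extract cannot show that an enzyme is inactive, because the host may not supply its substrates. OlsH from Singulisphaera acidiphila can give nothing detectable in living E. coli while working clearly in supplemented lysate. The cellular negative is only thinly documented, and a shortage of free fatty acid is just one possible explanation. If any of my homologues do the same, I would draw evolutionary losses that never happened.

So I need lysates, including an empty-vector control. I will add fatty acid dispersed with Triton X-100, 35 µM [¹⁴C]ornithine, 4 mM ATP and 2 mM MgCl₂, incubate for 30 minutes at 30 °C, then extract and run the lipids.

Which acid? Using only 3-hydroxypalmitate is tempting, but OlsH gives a far weaker signal with hydroxy acid than with palmitate. I cannot assume my homologues' preferences, so each gets both, in separate tubes.

For double blanks, I will check soluble expression, try other substrates and run a known active enzyme. Until then, those branches stay uncoloured.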